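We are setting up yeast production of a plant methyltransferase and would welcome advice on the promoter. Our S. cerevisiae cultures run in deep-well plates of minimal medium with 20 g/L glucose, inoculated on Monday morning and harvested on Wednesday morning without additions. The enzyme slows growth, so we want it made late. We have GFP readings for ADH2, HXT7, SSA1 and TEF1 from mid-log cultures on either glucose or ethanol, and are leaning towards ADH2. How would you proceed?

Your ethanol readings come from cells raised on ethanol, whereas your production cells will turn to it only after exhausting their glucose. In minimal medium, that difference can cost ADH2 something like thirty-fold in expression. I would favour SSA1, which rises through the transition and peaks around your Wednesday harvest. HXT7 would suit a Tuesday harvest.

Rerun your reporters, matched for locus and terminator, in the production plates with 100 mM MES and a GFP-free control. Take samples early, about every four hours as glucose disappears, and onward to harvest, tracking glucose and ethanol. Promptly measure 5,000 to 10,000 cells by cytometry. Normalise mean fluorescence to mean scatter as N = FL / sqrt(FSC × SSC), and express it as 100 × (N / Nref − 1), using the control for Nref.

Keep the two that best pair early silence with high absolute output later, then compare growth and methyltransferase titre. That last test matters because SSA1 is backed only by a little fluorescence data, and stress from your enzyme could switch it on prematurely.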